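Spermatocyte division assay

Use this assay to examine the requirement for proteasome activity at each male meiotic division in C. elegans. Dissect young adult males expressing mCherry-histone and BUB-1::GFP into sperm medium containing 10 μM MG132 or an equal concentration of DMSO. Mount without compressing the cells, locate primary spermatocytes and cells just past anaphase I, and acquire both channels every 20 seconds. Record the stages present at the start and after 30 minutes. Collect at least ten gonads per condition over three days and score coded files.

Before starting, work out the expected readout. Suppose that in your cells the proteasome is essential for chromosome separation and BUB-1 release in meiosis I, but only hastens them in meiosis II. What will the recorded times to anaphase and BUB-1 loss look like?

MG132 can inhibit calpains and cathepsins as well as the proteasome. To change the predicted pattern, however, those enzymes would have to be essential for meiosis II and substantially blocked at 10 μM. There is little reason to expect that, although epoxomicin could confirm the attribution. DMSO, medium and tags are shared with controls, and uncompressed mounting limits mechanical arrest.

Illumination could bleach BUB-1::GFP over roughly 90 frames, but gradual fading would have to erase the signal to mimic abrupt release from chromosomes. Drug entry also takes time, so cells already close to anaphase may escape. MG132 is cell permeable, though, and mounting plus assembly of the second spindle should give it several minutes to act.

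Treated primary spermatocytes should therefore reach metaphase I and remain there, with unseparated chromosomes and retained BUB-1, apart from a few early escapers. They yield no event times and should be recorded as exceeding the observation period. Cells followed from just after anaphase I should enter anaphase II and lose BUB-1 later than DMSO controls, giving longer but finite times, with any unfinished at 30 minutes needing further observation. Endpoint staging may show both groups as having completed meiosis II, so the delay is best read from the movies.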